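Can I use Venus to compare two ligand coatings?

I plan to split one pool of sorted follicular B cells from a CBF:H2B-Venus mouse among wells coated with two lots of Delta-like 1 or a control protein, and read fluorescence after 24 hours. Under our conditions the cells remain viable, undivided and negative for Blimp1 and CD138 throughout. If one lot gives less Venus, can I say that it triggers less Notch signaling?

Yes, you can. The trouble with dim cells in this strain arises in mature marginal zone B cells, where about half have little Venus despite high Hes1, and in dividing, differentiating cultures. Division dilutes the histone fusion, and under LPS the cells further toward a plasma cell fate are more often dim even within one generation.

Your follicular cells neither divide nor begin that differentiation. There is no dilution, and there is no differentiating subset that could clear the protein or stop producing it. Nor can dim founders take over a plasma cell gate, since no such population forms and every well starts from the same pool. Follicular cells also lack the comparable dimming seen in fresh marginal zone cells.

The Venus gained over the control therefore reflects the reporter's response to the coating during those 24 hours. Gate live single cells as usual, subtract the control wells' median Venus from the median for each lot, and take the lot with the larger increase as the stronger Notch stimulus.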